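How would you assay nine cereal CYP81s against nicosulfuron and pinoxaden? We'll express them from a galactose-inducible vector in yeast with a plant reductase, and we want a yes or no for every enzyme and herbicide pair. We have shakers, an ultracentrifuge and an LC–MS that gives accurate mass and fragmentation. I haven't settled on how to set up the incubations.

Mistaking a yeast metabolite for product is the common fear, but your instrument is well equipped to tell them apart. The harder part is wanting a believable "no" for two different compounds. Any incubation imposes its own conditions of access and exposure, and those may suit only one of them, leaving a whole column falsely blank.

Your pair can fail in opposite directions. Intact cells can miss nicosulfuron oxidation, probably because little gets in. Microsomes can miss pinoxaden oxidation that cells reveal, for reasons still unknown. Either method alone could cost you hits.

For nicosulfuron, begin with microsomes. Mix 250 µg protein and 200 µM herbicide in 100 µL of 50 mM Tris-HCl, pH 7.5, add NADPH to 1 mM, and hold at 28 °C for 20–120 minutes. Stop with one volume of acetonitrile:hydrochloric acid (99:1), spin, and look promptly for m/z 427. Include maize CYP81A9, empty vector and reactions lacking NADPH.

Pinoxaden needs its own positive control in whichever format you use. Unless that validates the microsomes, give every negative, including well-expressed ones, 24 hours of whole-cell feeding beside empty-vector yeast before entering a "no".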